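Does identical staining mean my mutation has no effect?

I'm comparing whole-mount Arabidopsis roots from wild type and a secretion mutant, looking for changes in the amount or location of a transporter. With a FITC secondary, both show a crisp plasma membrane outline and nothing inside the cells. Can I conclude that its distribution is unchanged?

Not yet. With wild-type interiors blank, you couldn't see a drop in the travelling pool, and sluggish secretion may still stock the membrane. Restain using a biotinylated secondary followed by avidin-biotin-peroxidase and fluorescent tyramide. Optimize until wild-type interiors show up while the reaction is still climbing, then treat mutants exactly alike. Include transporter-deficient and no-primary roots, especially as roots have their own peroxidases. Keep FITC for the membrane, and describe internal differences only as brighter or dimmer. Support for this comes from animal tissue and is slim, so compare both methods yourself.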